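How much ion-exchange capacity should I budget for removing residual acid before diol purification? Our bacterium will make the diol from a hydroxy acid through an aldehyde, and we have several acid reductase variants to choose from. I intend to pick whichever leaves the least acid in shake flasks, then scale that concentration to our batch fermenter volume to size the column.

Scaling up flask leftovers is common, but it can misjudge both strain and column. In pentanediol-producing Corynebacterium glutamicum, the slow reductase MAP1040 M296E leaves acid in flasks, yet leaves none in batch fermentation and outproduces wild type by about half. See whether yours follows suit. Ferment wild type, a weaker-promoter version and a slow variant with normal flask titer, each twice, tracking diol, acid, biomass and chemically trapped aldehyde. If both weakened strains win, try candidates across activity levels. Size the column from the acid in your winning strain's fermenter broth.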